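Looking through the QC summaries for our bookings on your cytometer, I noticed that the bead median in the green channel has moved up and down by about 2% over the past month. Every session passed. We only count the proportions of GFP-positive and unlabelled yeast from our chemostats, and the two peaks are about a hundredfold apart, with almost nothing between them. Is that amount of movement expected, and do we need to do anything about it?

Yes, that amount of movement is expected, and you don't need to do anything about it. Bead medians routinely wander by a couple of percent with small changes in temperature, laser output and fluidics.

Your measurement is also very insensitive to it. With peaks a hundredfold apart and almost nothing between them, a 2% shift in brightness moves virtually no cells across the gate. You can compare the month's proportions directly, without normalising to the beads or rerunning samples.

For future bookings, the usual habits are enough:

- Keep the same detector settings and gate, with the boundary near the middle of the gap on a log scale.
- Collect around 10,000 single cells per sample, which gives a counting error of at most about one percentage point at 95% confidence. Collect more if either strain becomes rare.
- Vortex well and gate out doublets, since a green cell stuck to an unlabelled one counts as a single positive event.

Do let us know if a session fails QC, or if your peaks broaden noticeably or move towards the gate. If that happens during a run, plot green fluorescence against time, as a sudden step or dip usually points to a bubble or partial clog. Otherwise, carry on as you are.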